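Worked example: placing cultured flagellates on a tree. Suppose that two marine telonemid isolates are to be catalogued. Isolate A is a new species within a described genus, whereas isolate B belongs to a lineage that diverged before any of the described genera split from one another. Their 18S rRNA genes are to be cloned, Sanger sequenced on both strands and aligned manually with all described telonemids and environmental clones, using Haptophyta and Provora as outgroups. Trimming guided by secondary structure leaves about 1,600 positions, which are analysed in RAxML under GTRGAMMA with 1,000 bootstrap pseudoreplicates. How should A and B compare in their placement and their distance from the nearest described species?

The 18S rRNA gene combines conserved regions, which allow distant organisms to be aligned, with variable regions that distinguish close relatives. Sequencing both strands keeps reading errors low, and trimming by secondary structure removes positions whose homology is doubtful. About 1,600 positions is most of the gene and is normally enough to separate genera within a group such as the telonemids.

RAxML searches for the tree and branch lengths that best explain the alignment, with GTRGAMMA allowing for different substitution types and for fast and slow sites. The outgroups locate the root, and bootstrap values show how consistently resampled positions recover each grouping. Branching order reflects shared ancestry, while branch length reflects accumulated change.

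Unequal rates could complicate this, since a very fast-evolving sequence can be drawn towards the outgroups and look falsely early. That requires marked acceleration, however, and nothing here suggests it. Including all described telonemids and the environmental clones also helps to break up long branches.

Isolate A should therefore fall within its genus, or as sister to its single described species if there is only one. It should lie a short distance from its nearest described relative, probably with good bootstrap support for the genus.

Isolate B should fall within Telonemia but outside the clade containing all the described genera, either alone or with environmental clones. Support for that deep branching order may be more modest, as is usual with one gene. The path from B to any described species runs back through their older common ancestor, so B should be clearly farther from its nearest described species than A is, even if an environmental clone matches it closely. A would be catalogued as a new species in the existing genus, and B would merit at least a new genus.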